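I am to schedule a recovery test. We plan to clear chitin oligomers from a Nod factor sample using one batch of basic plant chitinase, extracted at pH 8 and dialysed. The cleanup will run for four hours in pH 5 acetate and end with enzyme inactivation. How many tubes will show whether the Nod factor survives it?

Two substrates will share one set of conditions, which can understate whichever reaction is less suited to them. Indeed, a chitinase that spares Nod factors after this routine may cleave them if extracted at pH 7.5, promptly mixed with glycerol, neutralised and diluted fresh into a pH 7 assay without dialysis.

That would mislead me if I were asking what the enzyme can do. But I only need to know what this batch does during this cleanup, and it will be inactive afterwards. Activity elsewhere cannot change my recovery.

I'll run three tubes with enzyme and three without, for four hours at pH 5, and compare intact Nod factor by HPLC.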